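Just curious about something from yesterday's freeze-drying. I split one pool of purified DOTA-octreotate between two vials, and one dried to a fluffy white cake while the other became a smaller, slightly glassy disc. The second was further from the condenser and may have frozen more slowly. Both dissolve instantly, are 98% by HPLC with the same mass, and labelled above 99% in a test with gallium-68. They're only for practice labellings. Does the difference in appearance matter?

No, it doesn't matter here. Both vials dissolve instantly, have the same purity and mass, and label above 99%, so use them interchangeably for your practice runs.

The glassy disc most likely collapsed a little, or partly melted back, during drying. A fluffy cake is the porous skeleton left when ice sublimes, and if the sample softens before the ice has gone, that skeleton shrinks into something denser. Slower or incomplete freezing could have contributed, as could a warmer position or a little residual acetonitrile from the purification. Distance from the condenser probably mattered less than the temperature of the vial itself.

The disc may hold slightly more moisture, so I'd use that vial first and keep both tightly capped at −20 °C, letting them reach room temperature before opening. Its smaller size doesn't mean it contains less peptide.

If you'd like matching cakes next time, three things help:

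1. Remove most of the acetonitrile, or dilute with water to about 10% or less, so that the solution freezes properly.
2. Freeze the vials solid together in liquid nitrogen or on dry ice, keeping the fill shallow.
3. Get them under vacuum promptly, with the condenser already cold.

For repeated practice, it's handy to dissolve one vial in metal-free water at about 1 mg/mL and freeze single-use aliquots in low-binding tubes. That limits trace metal contamination, which is much more likely to spoil a gallium labelling than the look of the cake.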